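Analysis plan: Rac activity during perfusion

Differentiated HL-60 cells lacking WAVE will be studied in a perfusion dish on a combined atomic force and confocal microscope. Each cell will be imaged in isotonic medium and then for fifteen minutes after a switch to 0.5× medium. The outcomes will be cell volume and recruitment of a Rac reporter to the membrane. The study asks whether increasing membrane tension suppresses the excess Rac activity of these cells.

Rationale. The medium switch will not count as evidence of increased tension. At 3–15 minutes in half-strength medium, these cells are about twice their original volume, with no detectable lasting elevation of tether force. Their Rac signalling still comes to match that of wild type in the same medium. Force results are mixed across laboratories, so our first analysis will establish what happens in our cultures.

Measurements. We will pull tethers with the cantilever and acquire volume stacks from the same cells before the switch and throughout the 3–15 minute window. This paired approach is feasible, though its merits relative to other designs are untested. Both media will contain 0.2% BSA and 10 nM fMLP. Flow will be paused during pulls, and only single-tether plateaus from intact cells will be analysed.

Controls. Sham dishes will undergo an identical switch to isotonic medium. Separate dishes will receive latrunculin, which lowers tether force, to show that the instrument can resolve a change.

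Primary estimate. After confirming swelling, we will calculate:

D = mean(force after − force before) in diluted dishes − mean(force after − force before) in sham dishes.

Its 95% confidence interval will account for cells sharing a dish. The smallest meaningful rise will be fixed before data collection.

Interpretation. Tether force reflects both bilayer tension and membrane–cortex adhesion. An unchanged force will therefore not be used to identify a mechanism or exclude tension sensors. Nor will it exclude a small rise or one before three minutes.

Decisions. If D is clearly positive, we will retain this dilution and timing and relate Rac to measured force, controlling for other osmotic effects. If latrunculin works and the interval excludes a meaningful rise, we will report any Rac change as a response to hypotonic medium, then test stronger dilutions in intact cells. Any other outcome will be treated as inconclusive, and we will improve the force measurement and repeat it.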